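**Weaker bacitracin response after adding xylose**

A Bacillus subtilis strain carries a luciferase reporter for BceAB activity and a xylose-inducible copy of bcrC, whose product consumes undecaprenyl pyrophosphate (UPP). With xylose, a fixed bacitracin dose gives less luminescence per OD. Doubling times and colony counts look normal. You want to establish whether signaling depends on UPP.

**Interpretation:** This is inconclusive. Excess BcrC can remove about half the signal nonspecifically while cells remain healthy.

**Action:** Add a bcrC deletion, since building up UPP may give a clearer answer. Titrate bacitracin and mersacidin, which binds lipid II, at subinhibitory doses in every strain. Note raw plateaus, rescale each curve to 0–100%, and fit its half-maximal dose.

**Decision:** A shift confined to bacitracin supports UPP dependence. Lower plateaus for both drugs with unmoved midpoints indicate a general effect. Laboratories report mixed outcomes, so verify any shift by complementing your deletion.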